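In acutely ill, hospitalised dogs without hypothyroidism (euthyroid dogs), free thyroxine (T4) by equilibrium dialysis can read low when total T4 is low, whereas it is nearly always normal when total T4 is normal. Dialysis free T4 is usually trusted to separate illness from hypothyroidism, but treating a low result as diagnostic risks giving lifelong thyroid treatment to a dog that does not need it.

**How often is free T4 normal in these dogs?**

Results differ between laboratories, so check yours. Among sick dogs with low total T4 that are thought to be euthyroid, the proportion with normal dialysis free T4 reportedly ranges from about 40% to 97%, and is about 85–90% in at least one laboratory. Even sera from the same dogs reportedly give very different proportions under different measurement conditions. Differences in kit or laboratory are one possible explanation and changes during frozen storage are another, but both are unproven.

**Can I use a figure for all sick dogs?**

No. Pooled figures overstate performance in dogs with low total T4 because they include dogs with normal total T4. The gap can be small where free T4 performs well in both groups.

**Does this apply to other assays and patients?**

In at least one laboratory, chemiluminescence reads low about as often as dialysis on long-frozen serum, although the methods disagree on some individual dogs. Elsewhere, chemiluminescence reportedly reads low considerably more often than dialysis. How often free T4 misleads with fresh serum or in mild or chronic illness is uncertain, so confirm low results there too.

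**What should I do with a low result?**

By default, withhold the diagnosis and retest two to four weeks after discharge, once the dog has recovered. This is a workable schedule, not known to be better than others. It delays the answer and requires an illness that resolves.

**How do I check whether testing during illness is worthwhile?**

Ask your laboratory for its free T4 figures in sick dogs with low total T4 that later proved euthyroid. If it has none, tally admission results from about 20 such dogs, followed up whatever their free T4 showed. Until you have enough data, quote the whole range. If nearly all are normal, use free T4 during illness to help avoid false diagnoses, and still retest low results. If many are low, give a low result little weight and defer testing until recovery where possible.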